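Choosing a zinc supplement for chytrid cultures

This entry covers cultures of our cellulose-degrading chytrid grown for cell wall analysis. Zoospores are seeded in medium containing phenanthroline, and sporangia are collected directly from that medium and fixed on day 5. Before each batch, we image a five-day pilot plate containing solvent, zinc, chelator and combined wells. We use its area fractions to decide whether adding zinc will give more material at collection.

1. Confirm the endpoint. Questions about survival require further days in plain medium, because stalled and dead spores look alike by area. These cultures are fixed straight from the chelator, so only growth during exposure counts.
2. Use the day 5 images as they stand, because they match the collection time. Check that the objects are sporangia, since precipitate also adds area.
3. Subtract chelator-only coverage from combined coverage within each harvest to isolate the benefit of zinc.
4. Adopt the supplement if it consistently increases coverage. No recovery period is needed.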